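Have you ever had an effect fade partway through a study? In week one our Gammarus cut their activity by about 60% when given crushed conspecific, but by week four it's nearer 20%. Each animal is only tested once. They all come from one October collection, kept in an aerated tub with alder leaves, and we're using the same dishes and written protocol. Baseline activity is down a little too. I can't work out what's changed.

My best bet is that the animals have changed in the tub. Testing each once doesn't make them naive, because deaths and cannibalism expose the whole stock to injured conspecific odor, and weeks without predators may also relax the response. Lower density, frequent water changes and daily removal of corpses should help.

Next is declining condition, which fits the lower baseline. Check ammonia, temperature and mortality, and make sure the leaves are well conditioned. If your donors come from that tub, the cue could be weakening too, so standardize it by wet mass and make it fresh. You may also have netted the most active animals first, leaving a different sort for week four. Assigning test dates at random prevents that.

The quickest way to separate these is to collect again at the same site and, after two or three days of acclimation, test old and new animals against cue from old and new donors, with water controls and about 15 per group. If old animals respond weakly to both cues, the responders have changed. If old cue fails in both groups, it's the donors. If everything is weak, look at season or test water.

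Should holding be the cause, use small collections, each tested within a week. Keep your existing data, and include a treatment by holding time interaction in the analysis.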